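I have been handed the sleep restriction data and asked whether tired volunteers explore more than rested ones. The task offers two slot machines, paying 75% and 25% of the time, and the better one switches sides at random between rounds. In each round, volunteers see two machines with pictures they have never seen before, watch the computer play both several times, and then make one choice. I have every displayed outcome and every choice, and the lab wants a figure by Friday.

Most people would start by fitting values and counting choices of the lower-valued machine. Is there any reason I shouldn't?

I would hesitate if volunteers had chosen one machine over and over before its payoff dropped. A practised preference can survive long after the values have crossed, and every return to that machine would be counted as exploration. Even the late trials could mislead me.

But these machines are new each round, and each pair gets a single choice. Nobody has ever selected either machine when the decision arrives, so there is no old favourite to return to. The better side is random, so neither button is trained as the good one either. The ordinary count will do.

I will fit the learning model, resetting values each round and updating them from the displayed outcomes. Then I will mark each choice of the lower-valued machine, leave out exact ties, and take a proportion per volunteer. Friday's figure will show those proportions for tired and rested people, along with the group difference and its confidence interval.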